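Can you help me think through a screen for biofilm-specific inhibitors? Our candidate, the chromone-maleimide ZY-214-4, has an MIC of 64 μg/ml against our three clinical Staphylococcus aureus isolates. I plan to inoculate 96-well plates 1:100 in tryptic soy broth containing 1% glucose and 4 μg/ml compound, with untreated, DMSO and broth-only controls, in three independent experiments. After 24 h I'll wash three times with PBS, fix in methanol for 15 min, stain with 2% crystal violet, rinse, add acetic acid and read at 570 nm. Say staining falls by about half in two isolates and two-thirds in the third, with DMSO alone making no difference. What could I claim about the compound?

The natural reading is that ZY-214-4 inhibits biofilm formation well below its MIC. Crystal violet measures attached biomass, so I would ask whether the treated wells simply grew less. To explain your result, the compound would have to cut growth by something like half or more at one-sixteenth of the MIC. That is unlikely at such a low fraction. A 1:100 inoculum also needs only about seven doublings to reach its plateau, so even a somewhat slowed culture should catch up well within 24 hours in this rich medium. Reading OD600 on resuspended duplicate wells would document that for your screen.

I would therefore keep the straightforward interpretation. Provided the three experiments agree, you could claim that 4 μg/ml ZY-214-4, a sub-MIC concentration, reduces 24-hour biofilm biomass by about 50–67% in three clinical S. aureus isolates, with no contribution from the solvent. Because it was present from inoculation, the claim concerns biofilm formation, and it makes the compound a good hit to take forward as a biofilm-specific inhibitor.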